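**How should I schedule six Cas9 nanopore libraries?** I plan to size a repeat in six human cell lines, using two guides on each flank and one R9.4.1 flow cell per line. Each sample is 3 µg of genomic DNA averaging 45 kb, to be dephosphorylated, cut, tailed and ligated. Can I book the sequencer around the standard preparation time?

**Best answer:** Your timetable depends on a partial disabling step being good enough. Leftover activity becomes troublesome when a great deal of material carries it, so it pays to count.

Phosphatase spares 3′ hydroxyls, which probably still pick up adapters. In amplified cDNA, ends are so numerous that over half the available pores show adapter. Those libraries need extra hours for blocking with terminal transferase and ddGTP before cutting, and gain about fourfold from digesting Cas9 afterward.

Your molecules, though, average 45 kb. Picomoles of ends are roughly 3 × micrograms ÷ kilobases, giving you 0.2 pmol, a thirtieth of the burden in the same mass of 1.5 kb cDNA. This is the material for which dephosphorylation alone was designed. Follow the standard protocol, and book your six runs around its usual timing.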